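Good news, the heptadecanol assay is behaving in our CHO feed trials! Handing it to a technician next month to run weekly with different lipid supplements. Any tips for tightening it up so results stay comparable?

The biggest gain will come from running the same controls every week and reporting each supplement relative to that week's unsupplemented culture. I'd write these into a short protocol:

1. Standardize the heptadecanol. Make it fresh or warm single-use aliquots until completely clear, since it can crystallize from cold ethanol and underdose the cells.
2. Fix the passage window, seeding density, feed timing and labeling time. Record viable cell density at harvest, because supplements can change growth.
3. Match ethanol and BSA across conditions, since carrier affects uptake. Log lots, and store unsaturated supplements under nitrogen at -80 °C.
4. Include no-label, label-only and reference supplement cultures, ideally in triplicate.
5. Extract equal cell numbers, adding PE and PC internal standards before the solvent.
6. Freeze aliquots of one large batch of labeled cells now. Extracting one weekly separates analytical drift from culture variation.
7. Randomize injections, fix the integration settings and set repeat criteria, such as a QC more than 20% from its established mean.
8. Report labeled ether PE and PC separately, using one abundant marker each, such as PE(O-39:7) and PC(O-37:4), minus the no-label background. Palmitate can lower labeled ether PC with little effect on PE, so PC alone or a sum can mislead. This may differ in CHO or with other supplements, so check both classes for each.

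Have the technician record unlabeled ether lipids too, since labeling can fall without the total pool falling.

Before the handover, run one split batch side by side, with the technician working only from the written protocol. That usually exposes the steps you do without thinking.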